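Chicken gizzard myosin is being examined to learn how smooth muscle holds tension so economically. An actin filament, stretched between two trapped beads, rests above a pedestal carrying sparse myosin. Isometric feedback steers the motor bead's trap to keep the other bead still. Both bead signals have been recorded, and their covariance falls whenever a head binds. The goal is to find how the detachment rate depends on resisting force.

Free beads move together, and bound myosin suppresses this shared motion. Anything that briefly moves both beads can therefore mimic release, even restoring covariance fully to its unbound mean.

If such rises occur at rate s, then k_observed ≈ k₀exp(−Fd/kBT) + s. The added term matters most where detachment is slowest, so the curve flattens and the distance d is underestimated. Early fragments also yield forces that are too small, because their baselines are read under load. Deleting short fragments cannot restore either quantity.

A false release should be brief and leave the filament loaded, whereas a real one lets force relax. Hence, before filtering or measuring, join neighboring events whenever their gap is under twice the covariance window and motor-bead force never regains the baseline of nearby long unbound stretches. Then discard events shorter than two windows, include that cutoff in the fit, and reference each force to the baseline after final release.

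These rises are known from cardiac myosin. For gizzard myosin, overlay events on the force trace to see whether they occur.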